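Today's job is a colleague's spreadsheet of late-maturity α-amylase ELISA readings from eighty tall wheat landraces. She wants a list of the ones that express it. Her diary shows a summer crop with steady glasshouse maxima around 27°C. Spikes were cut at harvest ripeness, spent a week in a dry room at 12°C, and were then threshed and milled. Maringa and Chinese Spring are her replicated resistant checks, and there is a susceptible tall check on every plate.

A warm summer followed by a week at 12°C makes me pause. Cooling warm-grown plants about four weeks after anthesis can induce the enzyme even in tall checks with 7B resistance, which makes any limit based on them too lenient. Had she done that, I would want Hartog and Janz as negatives, with evidence that they stayed low in this run.

But these spikes were already ripe when they went into the cold. The shock acts on developing grain, and hers had finished developing. That week was just dry storage, so this is an unshocked screen and her checks are appropriate.

I'll score it normally. After confirming that the susceptible check stands clear on each plate, I'll calculate the mean and standard deviation of log optical density for Maringa and Chinese Spring. Landraces more than three standard deviations above that mean go on her list, provided this working limit classifies our known lines properly.

Findings on shocked checks conflict between labs. Should we ever chill during grain filling, I'll measure the effect with paired sets.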